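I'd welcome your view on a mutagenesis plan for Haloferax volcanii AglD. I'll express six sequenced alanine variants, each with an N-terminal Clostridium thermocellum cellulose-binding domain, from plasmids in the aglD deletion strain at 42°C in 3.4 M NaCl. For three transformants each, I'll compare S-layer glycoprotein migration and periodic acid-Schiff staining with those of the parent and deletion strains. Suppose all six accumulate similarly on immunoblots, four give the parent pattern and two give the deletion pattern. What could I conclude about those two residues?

My first question is what the cellulose-binding domain does besides serving as a tag. A bulky bacterial domain could obstruct AglD or misfold in 3.4 M salt, and no unmutated fusion is listed. But four variants with the same tag, plasmid and growth conditions restore the parent pattern, so the fusion evidently works. The tag would have to interfere only with those two substitutions, which is possible but unlikely.

Sample preparation, SDS and periodate staining treat every strain's glycoprotein alike, and the parent and deletion controls show that the two patterns can be distinguished. The alanine itself, though, could disturb local folding as well as remove a functional side chain. Similar immunoblot signals exclude simple loss of protein, but a denaturing blot can't establish correct folding.

I'd conclude that those two residues are required for AglD function in vivo, in that alanine substitution drops activity below what this assay detects. They are good candidates for catalytic or substrate-binding roles, although separating these from a structural role needs biochemical or structural work. The other four are not essential under these conditions, though their variants could still be slower enzymes.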